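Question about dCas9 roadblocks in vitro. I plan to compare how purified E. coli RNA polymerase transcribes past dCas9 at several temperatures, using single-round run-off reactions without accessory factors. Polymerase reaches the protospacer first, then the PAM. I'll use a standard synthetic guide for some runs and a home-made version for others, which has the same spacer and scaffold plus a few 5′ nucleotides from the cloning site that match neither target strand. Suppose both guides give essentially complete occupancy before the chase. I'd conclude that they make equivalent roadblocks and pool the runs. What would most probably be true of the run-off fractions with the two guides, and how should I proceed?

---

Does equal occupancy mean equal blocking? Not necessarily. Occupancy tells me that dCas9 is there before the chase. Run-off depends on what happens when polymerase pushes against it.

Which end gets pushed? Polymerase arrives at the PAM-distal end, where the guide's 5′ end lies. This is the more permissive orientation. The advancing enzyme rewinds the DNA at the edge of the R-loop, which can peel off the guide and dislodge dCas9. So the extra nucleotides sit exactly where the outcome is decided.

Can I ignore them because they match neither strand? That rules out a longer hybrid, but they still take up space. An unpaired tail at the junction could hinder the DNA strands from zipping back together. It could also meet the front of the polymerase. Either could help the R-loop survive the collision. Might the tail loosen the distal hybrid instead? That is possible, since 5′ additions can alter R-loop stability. Can I choose between these by argument? No. For this part I have to rely on what has been found experimentally. An unpaired 5′ tail increases read-through when polymerase arrives from the PAM-distal side. It probably helps the guide begin to peel away. The evidence is thin, and the size for your few nucleotides needs measuring.

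So I expect the home-made guide to give a higher run-off fraction, meaning a weaker roadblock, even at complete occupancy.

What would pooling do? Temperatures that happened to use more home-made guide would look more permissive. You could mistake a guide difference for a temperature effect. Could you subtract one fixed correction? I wouldn't. Warming changes both hybrid fraying and polymerase activity, so the gap need not be constant.

Don't pool the runs. Use the synthetic guide throughout, or remake the other with exactly the same 5′ end. If you need the existing home-made stock, run both guides side by side at each temperature. Stall polymerase, bind dCas9 to saturation, chase for the same time and quench. Divide run-off by run-off plus blocked transcripts, correcting for length if they are body-labelled. Include a reaction with dCas9 omitted to establish the maximum run-off at each temperature, and keep a separate curve for each guide.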